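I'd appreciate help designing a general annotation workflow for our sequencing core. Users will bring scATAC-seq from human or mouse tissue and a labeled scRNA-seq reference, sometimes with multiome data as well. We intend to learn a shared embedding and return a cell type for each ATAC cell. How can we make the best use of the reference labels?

Most people would begin by attaching a linear classifier to the embedding and adding its RNA cross-entropy to the training loss. For most deep methods, expect no clear payoff on shared types. GLUE becomes less accurate, and about one method in two becomes more confident on ATAC-only types, which it cannot label correctly.

I would use the labels after integration. Build the embedding unsupervised, with Bridge or paired GLUE when there is good multiome data from the same tissue, and GLUE or bindSC otherwise. Then train kNN on the RNA coordinates, with k = 30, and predict the ATAC cells. Tell users that types missing from their reference will still be handled poorly.

When someone requests supervision, benchmark zero against a few positive weights on annotated ATAC data, with several seeds and an unchanged kNN step. Compare balanced accuracy on held-out cells, preferably from other donors. Test nonlinear or contrastive versions likewise, since their behavior here remains uncertain.

Make supervision the default only for scDML, which it improves substantially. For anything else, require a win larger than seed variation and a check for ATAC-only overconfidence.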